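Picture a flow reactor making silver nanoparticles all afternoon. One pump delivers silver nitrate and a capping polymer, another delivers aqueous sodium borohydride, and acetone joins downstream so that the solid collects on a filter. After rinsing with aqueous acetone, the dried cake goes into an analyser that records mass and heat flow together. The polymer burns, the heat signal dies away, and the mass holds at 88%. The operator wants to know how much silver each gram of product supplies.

You may want to answer 880 milligrams, but follow the boron through the tubing. It enters as borohydride and becomes borate. Then it meets acetone, in which sodium borate dissolves badly, so it can land on the filter with the silver. More aqueous acetone need not remove it. In the analyser it gives up water and then sits there, as steady as the metal. All you know is that a gram contains no more than 880 milligrams of silver.

How do we do better? First, put some unheated cake in a diffractometer with a copper source and scan from about 5 to 90 degrees two-theta. Silver has no peaks until about 38 degrees, so look below that for borate.

Second, quantify all the crystalline phases with a Rietveld fit. Call the silver fraction S and the fraction of tincalconite, a sodium borate hydrate, T.

Third, share out the residue R. Tincalconite keeps 69% of its mass on heating, so the silver fraction is roughly R × S/(S + 0.69T). I say roughly because the fit counts neither polymer nor amorphous borate, and silver absorbs X-rays strongly enough to be undercounted.

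Fourth comes the step to underline. Digest a known mass in nitric acid and determine silver by atomic absorption. Whenever you need a dose, divide the silver you want by that measured fraction. Relying on the residue could leave you short by something like a sixth, though the evidence is sparse and only your own assay gives your error.

Finally, compare the two answers. If assay and residue coincide, you have support for calling the residue silver. If the assay falls short, test for sodium and boron, even when there is no telltale water loss below 200 degrees Celsius. To get rid of the salt, add an ultrafiltration stage fed with plain water and assay the new product.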